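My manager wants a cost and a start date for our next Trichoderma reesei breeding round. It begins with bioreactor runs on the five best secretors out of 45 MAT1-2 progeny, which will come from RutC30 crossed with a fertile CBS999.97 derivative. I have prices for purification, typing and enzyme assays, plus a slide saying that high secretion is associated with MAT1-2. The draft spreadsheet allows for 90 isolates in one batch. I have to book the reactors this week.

The booking depends on those 90 isolates yielding 45, which I cannot assume. RutC30 is mutagenized and rearranged, and I should expect only about a quarter of viable progeny to be MAT1-2, even with random picking. The slide describes enrichment above that baseline. I would get roughly 22 candidates and miss the date while raising more. I will cost 45/0.25 = 180 isolates, plus margins for chance and purification losses. That fraction rests on limited evidence, so the date stays provisional until I have typed 50–100 unselected progeny from our own cross.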